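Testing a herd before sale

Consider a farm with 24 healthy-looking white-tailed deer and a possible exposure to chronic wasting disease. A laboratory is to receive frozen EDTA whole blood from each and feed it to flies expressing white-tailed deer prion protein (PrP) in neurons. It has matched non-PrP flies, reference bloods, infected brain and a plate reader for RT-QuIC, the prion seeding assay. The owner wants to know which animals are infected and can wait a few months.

Judge these samples by how the flies climb and how long they live. Blood from infected deer, including outwardly healthy carriers, hastens decline in deer-PrP flies without making their heads RT-QuIC positive. A screen based on heads would pass infected animals for sale.

Every run needs both fly lines, a buffer control, and infected and uninfected reference bloods, here also frozen EDTA whole blood stored like the herd's. Deliver 250 microlitres of a 1:100 dilution in buffered saline onto the food of third-instar larvae. As adults emerge, house them on clean food at 25 °C.

Follow three vials of 15 age-matched, mated females per condition. At each of a series of ages, knock the flies to the base and count the occupants of marked upper and lower zones after a set interval. The climbing index is (N + top − bottom)/(2N), where N is the total count. Log deaths three times weekly for a log-rank comparison.

The first run should contain only controls, with the bloods coded, plus 1:100 infected brain and head RT-QuIC on day 40. Harm from infected blood that is confined to PrP flies, without seeding, clears the way for the herd. Seeding from blood calls for more donors before the head test is trusted. Troubleshooting comes first if infected blood gives neither effect, the brain control fails, uninfected blood does harm or the non-PrP line is affected.

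Because diagnostic accuracy remains to be measured, any calling rule must be checked on a separate blinded panel. A reasonable first attempt fits each vial's index against age and takes a slope cutoff from known donors. Faster decline than with uninfected blood, in PrP flies alone, is a presumptive positive, strengthened by shorter survival. Early infection and cell-poor samples give weaker effects, so other deer are reported as "not detected".

Send lymphoid tissue or brainstem from every presumptive positive for immunohistochemistry, even when its fly heads are negative.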